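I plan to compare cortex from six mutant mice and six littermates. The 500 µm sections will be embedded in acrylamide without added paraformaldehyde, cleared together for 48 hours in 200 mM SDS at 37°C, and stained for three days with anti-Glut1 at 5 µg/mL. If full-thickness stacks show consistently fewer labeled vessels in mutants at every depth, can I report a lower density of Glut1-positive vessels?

Your measurement follows a harsh preparation, and such steps can cost more than they give when overdone. Lung organoids pushed hardest to differentiate, for example, can yield few intact cells, for unknown reasons. In sections like yours, labeling can become shallower by the third day in SDS, probably as epitopes are damaged, making vessels seem scarce. Not every lab sees this, so longer schedules should be checked against each antibody's depth profile.

That decline requires going beyond the favourable period of one to two days. Your 48 hours lies within it, and both groups share the bath. Keep the schedule, image with identical settings, and analyse with the mouse as the replicate. A consistent difference would support the conclusion you propose.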